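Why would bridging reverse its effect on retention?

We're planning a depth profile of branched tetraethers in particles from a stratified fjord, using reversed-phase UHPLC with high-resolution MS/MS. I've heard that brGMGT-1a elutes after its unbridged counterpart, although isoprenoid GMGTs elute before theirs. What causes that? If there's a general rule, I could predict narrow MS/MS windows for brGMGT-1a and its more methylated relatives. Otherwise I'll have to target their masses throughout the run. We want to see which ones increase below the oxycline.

Nobody knows why the two families differ. What is known is an elution pattern: in marine particulate extracts on one reversed-phase method, brGMGT-1a has two maxima, around 0.4 and 0.7 minutes later than brGDGT-1a, while isoprenoid GMGTs come a few minutes earlier than their counterparts. That pattern hasn't been established for the more methylated brGMGTs or for other gradients.

So target the masses throughout the run. A narrow window in the wrong place would leave you without the spectra you need, and could make a lipid seem absent at every depth. Here is how I would build the profile.

1. Anchor each chromatogram on protonated brGDGT-1a, m/z 1022.010. To be safe, extract at about 3 ppm, as brGMGT-1a with two carbon-13 atoms sits only about 9 ppm beneath it.

2. Open the m/z 1019.994 trace. Your first stop is the minute just after the anchor, but go on to read it from end to end. Search the full traces of the methylated relatives at their own masses.

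3. Put each candidate's MS/MS beside published spectra. Accurate mass won't separate brGMGT-1a from brGDGT-1b, so skipping this could give you the depth profile of the wrong lipid. Keep the true matches at whatever offsets you find. If a file lacks MS/MS, label a double peak just behind the anchor as provisional brGMGT-1a.

4. Should nothing match clearly, run an extract that you know contains brGMGT-1a before you call it absent.

5. Integrate the assigned peaks, counting both humps if both pass. You can sum the proton, ammonium and sodium adducts that appear and normalise to an internal standard such as DGTS-d9.

6. Give each lipid its own profile, because areas without response factors aren't true proportions between compounds.

Then compare each lipid's normalised signal per litre above and below the oxycline to see which ones increase.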